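In long-term mouse colonization experiments, a bacterial strain can still be in the gut about two to three months after it stops being detected in feces. A complemented mutant that has vanished from fecal cultures can have loads similar to the wild type in the proximal intestine and colon, at roughly 10 to 100 times the nominal fecal detection limit. Treating negative feces as clearance therefore misses carriage, and can make a mutant look eliminated or hide internal rescue.

**How should I measure final colonization?**

Keep fecal-negative mice until the common endpoint. At necropsy, collect proximal intestine, ileum, cecum and colon contents separately, because a mutant can persist mainly in the lower gut. Dilute and plate each on the selective medium used for feces, such as LB agar with 100 µg/mL ampicillin for strains carrying that resistance. Report loads, detection limits and the fraction of positive mice for each segment. This requires killing the mice and gives only one time point.

**How should I judge complementation?**

Report shedding duration, gut load and location separately, because rescue can be partial for shedding yet near wild type internally.

**Why do feces miss the bacteria?**

The cause is unknown. Local reservoirs, intermittent shedding and fecal samples too small to catch steady, low shedding are all untested explanations. Segment plating is useful whichever is right.

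**Does this happen in my system?**

With another organism or model, plate fresh feces alongside each fecal-negative mouse's segments, using uninoculated and shedding mice as controls. Confirm colony identity. If selection relies on a plasmid, also plate for a chromosomal marker, because plasmid loss mimics clearance. If only segments yield your strain, report carriage without detectable shedding. If everything is negative, report the strain as undetected at those sites and limits. Both cultures can miss low loads, so this neither proves clearance nor validates earlier fecal negatives.

**How far does this hold?**

It is established for derivatives of one *Klebsiella pneumoniae* strain in streptomycin-pretreated male mice. Other systems may be affected too. For strains still being shed, feces and gut contents can agree.

**When are feces enough?**

Use feces to measure the duration of detectable shedding, follow fecal loads well above the detection limit, or confirm carriage in repeatedly positive mice. When feces turn negative and your conclusion concerns clearance or internal rescue, plate the gut segments.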